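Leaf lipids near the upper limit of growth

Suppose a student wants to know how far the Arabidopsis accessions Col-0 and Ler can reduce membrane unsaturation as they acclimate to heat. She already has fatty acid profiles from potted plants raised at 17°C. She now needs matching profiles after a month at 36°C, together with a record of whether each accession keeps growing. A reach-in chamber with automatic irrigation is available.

Her most important decision concerns the air. Weeks of growth above about 32°C call for at least 80% relative humidity. Given this, Arabidopsis can grow vegetatively at 36°C, although it is sterile. At a customary 60%, irrigated plants may stall or die, making an accession seem perhaps 4°C less tolerant than it is.

The probable reason is the vapor pressure deficit, a measure of the air's drying power. At 60% humidity, warming from 22 to 36°C raises it from 1.1 to 2.4 kPa. Humidifying to 80% brings it back to about 1.2 kPa.

She should first verify humidity at plant height in the heated chamber. After establishing seedlings for seven days at 17°C, she should transfer them, keep the air humid throughout, and collect expanded leaves after 25–30 days. Successful acclimation shows as continued leaf production, with 18:3 falling from about half of the fatty acids to about a fifth.

The 80% figure reflects limited practical experience. A pilot at two humidities will show whether it suits her chamber.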